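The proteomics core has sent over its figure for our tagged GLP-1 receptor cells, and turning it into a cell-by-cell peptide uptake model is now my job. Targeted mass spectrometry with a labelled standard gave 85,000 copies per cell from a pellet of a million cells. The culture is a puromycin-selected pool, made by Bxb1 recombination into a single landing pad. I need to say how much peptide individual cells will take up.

This figure comes from digesting all the cells together, so it preserves only their mean. One landing pad plus puromycin resistance doesn't guarantee similar cells. Depending on the receptor, blank and heavily loaded cells could coexist, and I can't tell beforehand.

I'll hold the mean at 85,000 and make none, a quarter or half of the cells negative, raising the expressers' mean accordingly and varying their CV from 35% to 150%. If these stress tests disagree about uptake, I'll stain the tag alongside parental cells and use the measured distribution, scaled to that mean.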